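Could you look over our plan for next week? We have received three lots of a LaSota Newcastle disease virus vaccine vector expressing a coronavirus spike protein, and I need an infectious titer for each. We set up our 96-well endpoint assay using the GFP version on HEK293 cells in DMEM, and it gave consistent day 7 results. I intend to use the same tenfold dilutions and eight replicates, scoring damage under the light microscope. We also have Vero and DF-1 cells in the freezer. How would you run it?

The usual approach is to carry the reporter's assay over to the vaccine, but the two constructs need not cause equally visible damage. A spike vector may leave only isolated rounded HEK293 cells, which are easily scored as negative. Each missed well in your layout removes 0.125 log10, or about a quarter of the titer. DF-1 cells may show no damage despite their chicken origin. The change that matters most is moving to adherent Vero in serum-free VP-SFM.

1. Seed 15,000 Vero cells per well in 100 µL of VP-SFM supplemented with glutamine.
2. A day later, exchange the medium for 100 µL of diluted virus containing 1 µg/mL TPCK-trypsin. Include mocks with identical trypsin, and use the spike vector as the positive control because its aggregates may be smaller than the reporter's.
3. Keep the plates at 37°C and examine them on days 4 and 7. A positive well has aggregates of rounded cells or a disrupted monolayer that mocks do not show.
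4. Apply log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Here x is the log10 reciprocal of the last fully positive dilution, S totals the positive fractions from that dilution onward, inclusive, d is 1, and V is 0.1 mL.
5. To check your calls, add 100 µL of Alamar blue diluted 1:10 in PBS after final scoring. Wait four hours and subtract absorbance at 600 nm from that at 570 nm. Infected wells stay blue and read low, so place the cutoff below every mock.
6. Titrate one lot on triplicate plates of each candidate cell and medium combination. Favor clear, early damage, the highest titer and healthy mocks, allowing for a coefficient of variation near 35%.

That last step matters because the supporting evidence is limited and does not separate cell effects from medium effects. Confirming spike expression will require its own antigen-specific assay.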